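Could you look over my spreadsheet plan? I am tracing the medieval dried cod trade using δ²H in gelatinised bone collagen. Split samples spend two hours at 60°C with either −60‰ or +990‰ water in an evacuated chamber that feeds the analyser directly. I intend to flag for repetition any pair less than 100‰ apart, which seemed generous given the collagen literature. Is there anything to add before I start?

That cutoff would reject most of your good samples. Under your conditions only about 6% of collagen hydrogen exchanges (roughly 5–10%), so pairs should typically sit 60–65‰ apart. The literature's 17–25% is largely from offline methods, possibly swollen by re-adsorbed moisture, and is too high even when halved.

Drop the cutoff and let your standards decide which runs to repeat. Correct each cod using its own fraction, the pair difference divided by 1050α, and report the fractionation factor α. Experience differs between labs, so verify the range on your first batch.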